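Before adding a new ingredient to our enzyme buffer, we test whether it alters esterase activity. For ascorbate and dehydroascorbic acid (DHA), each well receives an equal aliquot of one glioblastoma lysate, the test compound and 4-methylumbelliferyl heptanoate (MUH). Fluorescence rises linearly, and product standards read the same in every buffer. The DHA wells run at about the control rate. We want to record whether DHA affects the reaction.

An unchanged MUH signal can mislead when it stands in for the number of cells remaining after DHA treatment. These wells contain equal amounts of one lysate, and esterase activity is itself the question, so proceed normally.

1. Fit each fluorescence slope, because it measures the reaction rate.
2. Subtract the matching lysate-free slope to remove spontaneous hydrolysis.
3. Express the result as a percentage of the corrected control rate, so that runs are comparable.
4. Record that DHA had no detectable effect on activity under these conditions, since that is what was directly measured.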